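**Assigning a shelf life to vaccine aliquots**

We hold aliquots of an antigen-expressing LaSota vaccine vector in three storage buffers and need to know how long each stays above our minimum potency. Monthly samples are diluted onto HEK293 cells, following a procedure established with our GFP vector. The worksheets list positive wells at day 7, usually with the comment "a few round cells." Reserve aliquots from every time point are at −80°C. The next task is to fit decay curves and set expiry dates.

The comment "a few round cells" is the warning. On HEK293, that may be all a vaccine construct produces, even when its GFP counterpart is easy to score. Missed wells lower the curves and can bring expiry dates forward, so remeasure before fitting.

1. **Move the assay to adherent Vero cells in serum-free VP-SFM.** This matters most, because infection then produces recognizable aggregates and gaps in the cell sheet. Avoid DF-1, which can look normal despite infection.
2. **Plate 15,000 cells per well in 100 µL of the medium, with glutamine.** Keep the medium constant, because it also affects visibility.
3. **A day later, exchange the medium for 100 µL of diluted reserve sample with 1 µg/mL TPCK-trypsin.** Use tenfold steps, eight wells per step and triplicate plates. Trypsin lets this strain spread between cells.
4. **Include trypsin-treated mocks and a known active aliquot of the vaccine.** The mocks reveal enzyme damage, and the vaccine shows what size of aggregate to expect.
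5. **Hold at 37°C and score on days 4 and 7.** Count clustered rounded cells or disruption that the mocks lack. Look carefully, since every missed well removes 0.125 log10.
6. **Compute log10(TCID50/mL) = x + d(S − 0.5) − log10(V).** Take x as the log10 reciprocal of the last all-positive dilution, d as the log10 dilution factor, S as the summed positive fractions at that dilution and beyond, and V as the inoculum in mL.
7. **Fit log titer against storage time.** Set expiry where the lower confidence bound meets minimum potency. Plates vary by roughly 35%, so one dip does not establish decay.
8. **Run one aliquot under both the old and new conditions.** Support for Vero rests on few constructs, with cell and medium effects entangled, so we need to measure our own difference.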